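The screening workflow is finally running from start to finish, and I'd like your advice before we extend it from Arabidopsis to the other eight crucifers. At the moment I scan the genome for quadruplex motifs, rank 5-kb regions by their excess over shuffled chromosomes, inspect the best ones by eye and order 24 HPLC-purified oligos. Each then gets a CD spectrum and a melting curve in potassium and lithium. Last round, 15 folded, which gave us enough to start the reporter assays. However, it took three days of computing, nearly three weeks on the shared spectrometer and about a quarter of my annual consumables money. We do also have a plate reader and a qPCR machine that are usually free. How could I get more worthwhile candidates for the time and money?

I'd put a cheap plate screen ahead of the spectrometer and reserve HPLC purification and CD for the finalists. With 15 of 24 folding, your selection already works, so the main saving is in the cost of testing each candidate.

Order 48 to 96 desalted oligos in plate format at the smallest scale. Anneal at about 2 µM in 10 mM lithium cacodylate with either 100 mM KCl or LiCl, then read thioflavin T and N-methyl mesoporphyrin IX in separate duplicate wells at about 1 µM dye. Using both helps because thioflavin T can respond to other structures, while the porphyrin favours parallel quadruplexes. Include a known quadruplex, a duplex and dye-only blanks.

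Before ordering, try this on your existing 24. Those 15 positives and nine negatives let you set thresholds and see what the dyes miss, almost for free. Reorder a few desalted to check that purity doesn't change the calls.

The qPCR machine may then rank stability by dye melts, if its filters suit, though the dyes can themselves stabilise folding. FRET melting is cleaner, but labelling every candidate would eat the savings. Take only the best six to eight per round to CD, and run full melts just on those going into reporters. If the dyes perform poorly, use a single potassium CD scan per desalted oligo as your screen.

For the computing, scan each genome once and rank individual motifs by G4Hunter or pqsfinder score. The shuffles probably take most of your three days, and regional excess says little about whether one oligo folds. If you need enrichment statistics, shuffle only the shortlisted regions, preserving dinucleotides within 1-kb windows. Shuffling whole chromosomes smooths away G-rich patches, so a region can look enriched through local composition alone. The best window size for crucifers is uncertain, so check 200 bp too.

Finally, use the nine genomes together. Favour motifs retained at equivalent positions in orthologous promoters or 5′ UTRs, and test one representative per group, since conservation is a better guide to function than folding alone. Close relatives also share motifs simply by descent, so look for G runs that are better retained than others nearby. Confirm UTR finalists as RNA if you expect them to act on translation.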